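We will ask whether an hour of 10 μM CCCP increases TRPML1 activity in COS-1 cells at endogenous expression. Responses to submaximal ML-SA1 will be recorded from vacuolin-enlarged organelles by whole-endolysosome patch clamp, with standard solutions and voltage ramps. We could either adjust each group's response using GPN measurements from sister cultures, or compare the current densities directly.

Review: Measuring flow out of a compartment after stimulating its channel can be ambiguous, because the gradient may change along with the gating. In intact cells, sustained oxidant activation of TRPML1 can lower the GPN response while raising the ML-SA1 peak, even with overexpression. That opposition suggests a tonically active channel, whose sensitization probably outweighs the Ca²⁺ it has leaked.

The ambiguity requires each lysosome to retain its own contents during measurement. In your configuration the pipette solution replaces them, and the amplifier sets the voltage, so both groups have the same driving force. A GPN adjustment would correct for a difference that no longer exists. Take the second option: divide currents by capacitance, compare them at the same voltage, and read a larger evoked current as greater channel activity.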